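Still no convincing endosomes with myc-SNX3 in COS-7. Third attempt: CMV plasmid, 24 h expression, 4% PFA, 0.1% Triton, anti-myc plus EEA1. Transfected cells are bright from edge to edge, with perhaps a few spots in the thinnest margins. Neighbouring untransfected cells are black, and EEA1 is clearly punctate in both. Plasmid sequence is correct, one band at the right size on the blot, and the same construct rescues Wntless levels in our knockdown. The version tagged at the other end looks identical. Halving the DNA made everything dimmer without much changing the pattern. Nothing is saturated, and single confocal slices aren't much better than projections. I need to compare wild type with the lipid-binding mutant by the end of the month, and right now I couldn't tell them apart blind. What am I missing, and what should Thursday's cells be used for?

Your endosomal SNX3 is most likely hidden under a large cytosolic pool. CMV expression in COS-7 can easily exceed the available PI3P sites, whichever end is tagged, and PFA fixes all the surplus in place, so Triton afterwards cannot remove it. Use Thursday's cells to wash that pool out before fixation.

Rinse quickly in cold 25 mM HEPES pH 7.2, 125 mM potassium acetate and 2.5 mM magnesium acetate. Add 0.05% saponin in the same buffer for 0, 30 or 60 seconds, rinse gently once and fix immediately in 4% PFA for 15 minutes. Digitonin at about 25 µg/ml for 2 to 3 minutes on ice is a good alternative, as it opens the plasma membrane while largely sparing internal ones. Stain for myc and EEA1 with 0.05% saponin throughout instead of Triton. Coated coverslips help, as extracted cells lift easily.

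Extraction may not work for every protein or cell line, so check against the unextracted coverslip that the haze clears while EEA1 puncta keep their shape.

Run wild type and mutant side by side, ideally with a little H2B-GFP or a colour that fits your channels. The mutant may wash out completely, and the nuclear marker lets you find transfected cells and choose them blind. Add a wild type coverslip given 100 nM wortmannin for 30 minutes to test PI3P dependence, bearing in mind that EEA1 will come off too.

I'd expect wild type to remain on EEA1-positive puncta while the mutant largely disappears. Choose the shortest extraction that clears the haze, then measure myc intensity within an EEA1 mask at identical settings across three experiments. This measures only the pool that resists extraction, so use unextracted coverslips or a blot to show comparable expression.

If haze persists, extend the saponin to 2 to 5 minutes, or try 40 µg/ml digitonin for 5 minutes on ice with a few gentle washes before fixing. If wild type vanishes too, reduce the saponin to 0.02%. Should none of these work, image GFP-SNX3 live in the dimmest cells 6 to 10 hours after transfection. For the deadline, a membrane versus cytosol blot offers a fallback with your existing constructs.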